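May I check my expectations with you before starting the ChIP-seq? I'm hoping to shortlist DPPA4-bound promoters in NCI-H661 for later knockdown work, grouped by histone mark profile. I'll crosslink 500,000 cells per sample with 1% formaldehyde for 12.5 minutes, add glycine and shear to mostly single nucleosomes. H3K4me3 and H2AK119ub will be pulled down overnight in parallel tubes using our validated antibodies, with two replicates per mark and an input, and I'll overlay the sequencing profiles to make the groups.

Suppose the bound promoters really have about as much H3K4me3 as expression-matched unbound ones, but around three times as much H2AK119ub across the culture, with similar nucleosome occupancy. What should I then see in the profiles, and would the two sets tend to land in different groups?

Let's draw a bound promoter beside an expression-matched unbound one and ask what else differs. For each mark, they share a tube, so antibody efficiency and sequencing depth cancel, and we've stipulated similar nucleosome occupancy. Copy number and GC content needn't cancel, particularly in a cancer line. However, our input captures much of that, and the remaining bias would have to approach threefold, consistently against bound promoters, to erase the difference. That is unlikely.

Next we add background, which doesn't cancel in a ratio. As a rough illustration, specific H2AK119ub signals of three and one, each sitting on half a unit of background, give us 2.3-fold. So we lose some contrast, but validated antibodies and 500,000 cells should leave plenty, especially if we sum this broad mark over a few kilobases.

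Could the two marks sit in different cells or on different alleles? They could, and parallel pulldowns won't tell us. But we're grouping promoters by their average across the culture, which is exactly what we measure. We'd only need sequential ChIP to claim that the marks share the same chromatin.

So we should see similar H3K4me3 peaks in both sets, with broader H2AK119ub signal roughly two to three times higher at bound promoters. The sets should tend to land in different groups, with some overlap, if we cluster on input-normalised intensities scaled for each mark. That suits your shortlist, with the bound labels coming from separate DPPA4 binding data, since other promoters can share this profile.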